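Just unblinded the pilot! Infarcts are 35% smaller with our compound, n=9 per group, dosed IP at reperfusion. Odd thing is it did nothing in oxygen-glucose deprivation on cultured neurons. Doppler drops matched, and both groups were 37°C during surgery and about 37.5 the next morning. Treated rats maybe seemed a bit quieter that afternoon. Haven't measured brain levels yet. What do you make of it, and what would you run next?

Encouraging, but my first suspicion is drug-induced hypothermia. Quiet rats can run a few degrees cold for hours and be normal by morning, which could produce that much protection with no effect in culture. Your temperature readings miss that window. Isoflurane impairs thermoregulation beyond waking, so even unwarmed controls may cool within the hour, and your compound could deepen or prolong that dip.

I'd run these in order:

- Give uninjured rats the same dose or vehicle, about four to six each, using your usual anesthesia and recovery conditions, and follow temperature and activity for 24 hours. Use telemetry, or rectal readings every 30 minutes for the first six hours, starting at waking. Check a few stroked rats too, since they regulate temperature less well.
- Measure plasma and unbound brain levels at roughly 0.5, 2 and 6 hours, and compare them with your culture concentrations. Check blood pressure, gases and glucose alongside.
- Repeat the stroke study blinded, with continuous temperature recording. Keep both groups near 37°C, starting with cages half over a 37°C mat for six hours, since even equal cooling might enhance a drug's effect. If the compound cools them, add an unwarmed compound group. Power it for a 20 to 25% reduction, since pilots tend to overestimate.

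If protection disappears with warming, cooling is the likely explanation. If it persists, look at reperfusion blood flow, inflammation, glia or an active metabolite, all of which neuronal cultures miss. Then test delayed dosing, with behavior and histology at two to four weeks to show the benefit lasts.

Meanwhile, check that the 35% survives edema correction and that deaths and exclusions were similar between groups.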